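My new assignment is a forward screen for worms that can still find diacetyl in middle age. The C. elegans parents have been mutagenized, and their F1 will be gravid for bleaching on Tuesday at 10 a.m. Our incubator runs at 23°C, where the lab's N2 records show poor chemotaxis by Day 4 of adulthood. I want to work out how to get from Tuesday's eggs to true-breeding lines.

I must put the F2 on 25 µM FUdR on Thursday at 10 a.m. and wash them onto seeded, drug-free plates on Friday at 10 a.m. That covers hours 48 to 72. Skipping a DNA synthesis inhibitor feels prudent when I need progeny, but this short treatment can leave aged, mated hermaphrodites with more offspring than they would otherwise have.

Monday morning is hour 144. I will run 30 minutes of chemotaxis toward 0.01% diacetyl, leaving out azide. The winners will have hardly any self-sperm, so I need unmutagenized Day 1 males waiting for them. That cross hides recessive alleles, which means the next pulse and selection must fall on its F2.

When the pool clearly outdoes N2 of the same age, I will single 8 to 16 animals, retest their lines on Days 4 and 5, and check young-adult sensitivity, lifespan, and self-reproductive span.

Because the fertility effect is not widely confirmed, I will keep this batch small and count viable progeny from N2 alongside it, pulsed or untreated and mated or unmated.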